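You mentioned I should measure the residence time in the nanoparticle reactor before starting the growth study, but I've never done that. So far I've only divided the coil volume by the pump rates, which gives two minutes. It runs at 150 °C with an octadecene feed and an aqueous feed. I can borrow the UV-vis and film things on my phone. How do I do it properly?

Make a sudden switch to dyed feed and time its arrival at the outlet, with both pumps running and the reactor at 150 °C. Your phone is the better detector here, because droplets disrupt UV-vis readings.

First check the back pressure. Water's vapour pressure at 150 °C is about 4.8 bar absolute, so for a growth study hold roughly 7 bar, within your equipment's hot rating, or steam will shorten the time drastically. Without boiling, thermal expansion should bring your two minutes down to about 110 seconds. If you currently run vented, the steam may be helping to sweep solids along, so check for deposits in a short pressurised synthesis first. Then measure at the pressure you will actually use.

- Use blank solvents plus your usual ligands, and let the flow settle for ten minutes.
- Dye the phase in which the particles grow. Try food colouring for water or Sudan III for octadecene, checking that the colour survives a pass.
- Film clear tubing just before and after the heater, ideally in one shot, against white paper and from behind a shield. Lock the exposure, focus and white balance.
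- Switch feeds with a valve near the inlet, keeping the flow unchanged, and record for six minutes or until the colour is steady. Do this three times.
- Read the colour of successive slugs in ImageJ, using the channel that changes most. Calculate log(blank intensity/dyed intensity), then scale it from zero to one.

The delay between the inlet and outlet halfway points is the median residence time, which is close to the mean if the rise is symmetrical. The time from 10 to 90 percent shows the spread. A long tail suggests dead volume or a wall film, which octadecene tends to form in fluoropolymer tubing.

If the colour is too faint, collect ten-second fractions, let the phases separate and measure the dyed layer by UV-vis. Repeat with the coil bypassed and subtract that delay.

Measure again at your fastest and slowest planned flows, and during the growth study, wait at least three residence times after each change before sampling.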